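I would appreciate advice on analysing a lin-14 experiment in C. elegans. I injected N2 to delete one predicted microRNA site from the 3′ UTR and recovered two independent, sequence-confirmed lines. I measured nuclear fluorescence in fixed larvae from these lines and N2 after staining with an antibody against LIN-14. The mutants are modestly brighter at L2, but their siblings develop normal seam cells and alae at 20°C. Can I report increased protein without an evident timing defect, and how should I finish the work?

Data like yours arise when losing a repressive site raises a protein's level, but the remaining repression keeps its activity below the threshold for a defect. That reading becomes doubtful when the edit is made in a fluorescent knock-in, because a tag can weaken the protein and conceal the effect of having too much. You edited N2 and obtained your fluorescence by staining after fixation. Your worms developed with native LIN-14, so the ordinary comparison of mutant and parent is right.

1. Stage both deletion lines and N2 carefully, stain them together, and image the same cell type with identical, nonsaturating settings. LIN-14 falls during early larval development, so an age difference could mimic derepression.

2. Subtract background and average the nuclei within each animal. Divide the mutant mean by the N2 mean to obtain fold derepression. Repeat with independent cultures and report the uncertainty.

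3. Try 15°C, 20°C and 25°C before settling on scoring conditions, since timing defects can depend on temperature. Measure expression at the temperature you choose.

4. With genotypes concealed, count seam cells and classify alae as complete, gapped or absent. Report the two lines separately so that readers can see whether they agree.

5. If you want to call the site dispensable, first test for redundancy. Delete it precisely together with neighbouring sites, keeping the rest of the UTR, and compare with animals lacking only those neighbours. Also remove a parallel repressor and compare the combination with that mutant alone. Keep any lethal combination alive with a rescuing array, and score offspring that have lost it.

If the first four steps confirm your observations, report that the deletion raises LIN-14 without a detectable timing defect under the conditions tested. The strains you already have are sufficient for that statement.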